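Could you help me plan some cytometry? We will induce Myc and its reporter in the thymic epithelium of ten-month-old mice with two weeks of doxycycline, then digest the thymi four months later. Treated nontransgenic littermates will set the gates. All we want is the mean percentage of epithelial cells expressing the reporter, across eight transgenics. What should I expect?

Autofluorescence in old tissue is the usual concern, but your littermate gates allow for it.

I paused instead at taking one mean over animals that may respond differently, since those that don't change water down those that do. Biofilm assays suffer this when stain from a heavy surface ring is dissolved together with a responding bottom film, hiding its increase. Your cohort will probably be mixed too. Only about a third of induced mice regrow the thymus, so a test of immunity needs at least triple the animals, sorted by calibrated ultrasound before challenge.

For mixing to hide anything, though, the groups must differ in the quantity measured. Yours is reporter frequency, which is about the same with or without regrowth.

Expect roughly 60% positive cells if your line behaves like the established one, in large and small thymi alike. Digest all eight without scanning, average them as planned, and report the figure as reporter expression.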